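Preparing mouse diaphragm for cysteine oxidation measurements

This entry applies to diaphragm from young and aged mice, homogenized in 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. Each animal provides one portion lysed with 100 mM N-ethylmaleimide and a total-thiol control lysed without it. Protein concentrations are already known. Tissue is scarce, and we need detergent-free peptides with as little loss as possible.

Use SP3, in which ethanol drives protein onto carboxylate magnetic beads.

1. Leave the lysate at pH 6.0, which limits artificial oxidation. Although general protocols call for pH 7 or higher, expect about 90% capture or more, and leave the N-ethylmaleimide in. Arguments from charge repulsion or native solubility greatly exaggerate loss, probably because ethanol loosens detergent and aggregates unfolded protein while the buffer screens charge.
2. Shear the DNA, since it hinders binding. Hold at 55 °C for 30 minutes to denature protein and allow thiol blocking.
3. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes. This disperses a tenfold mass excess of beads before aggregation begins.
4. Add 400 µl of absolute ethanol, reaching about 63%, to trigger capture. Shake for five minutes, stand on the magnet for two, and save the liquid.
5. Rinse twice with 80% ethanol to remove detergent while retaining protein.
6. Digest on the beads in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C, because the pair misses fewer sites than trypsin alone. Collect the peptides, elute again and pool.
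7. Multiply the saved liquid's protein concentration by its volume and divide by the input to obtain the fraction lost. Use matrix-matched standards or a gel, because detergent and ethanol distort assays. If loss is well beyond 10–20%, examine assay background, ethanol fraction, bead amount and shearing before suspecting pH.
8. Record peptide yield separately. It also reflects washing, digestion and elution, so recovering about half does not imply poor binding.

Support for this procedure is limited to albumin and mammalian cell and muscle lysates, and the mechanism is unproven. Try a spare aliquot first if your buffer is more acidic, your sample is very dilute or your target is unusual.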